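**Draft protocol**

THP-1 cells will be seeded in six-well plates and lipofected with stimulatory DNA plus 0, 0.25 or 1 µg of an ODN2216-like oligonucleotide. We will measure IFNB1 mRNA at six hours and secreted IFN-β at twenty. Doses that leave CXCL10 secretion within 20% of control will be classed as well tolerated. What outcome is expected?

**Comments**

Tolerance is being judged from one output. Whenever that output can bypass a general failure, damaged cells pass the test. CXCL10 does this in monocytes given such G-rich DNA, remaining translated while interferon and most protein synthesis are silenced. Expect suppressive doses to lower IFN-β, typically spare its mRNA, and be wrongly classed as harmless.

CXCL10 secretion demonstrates neither health nor normal translation. Replace that criterion as follows.

1. Add untreated cells and equal-mass controls with terminal guanines changed to thymines. Measure viability throughout.
2. At eight hours, add 100 µg/ml cycloheximide and fractionate cytosolic lysates on 10–50% sucrose. Look for polysome loss at 254 nm.
3. Add equal foreign RNA to four fractions before extraction and RT-qPCR. Read IFNB1 shifting lighter and CXCL10 heavier as selective escape from shutdown.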